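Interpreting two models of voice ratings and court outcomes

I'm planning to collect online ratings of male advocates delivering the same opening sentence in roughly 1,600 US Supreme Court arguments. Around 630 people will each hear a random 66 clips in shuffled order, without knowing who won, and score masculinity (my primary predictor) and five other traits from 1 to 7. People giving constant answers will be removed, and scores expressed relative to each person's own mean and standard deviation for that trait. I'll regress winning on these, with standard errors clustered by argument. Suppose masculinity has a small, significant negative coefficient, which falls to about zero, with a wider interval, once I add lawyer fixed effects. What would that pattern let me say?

The first model compares different lawyers as well as the same lawyer on different occasions. Fixed effects remove everything stable about a lawyer, including his usual voice, so the second model asks whether he loses more often when he sounds more masculine than usual. Only repeat advocates inform that estimate, and their voices probably vary little between appearances, which explains the wider interval.

Could standardizing within raters have produced the original association? It does give narrow-range raters more weight than their raw scores would. To manufacture a link with winning, though, scale use would have to line up with the outcomes of the clips heard. Your raters are blind to outcome and receive random clips, roughly 26 raters per clip, so winners and losers share the same mix of rating styles. Both models also use the same scores, so scaling does not explain the change.

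You could therefore say that advocates who sound less masculine win slightly more often, holding the other rated traits constant, and that this association appears to come mainly from differences between lawyers. Those could be differences in experience, clients or case selection, or an effect of the habitual voice itself, and these models cannot separate them. You would have no evidence that a given lawyer does better by sounding less masculine, although you could not exclude an effect of the original size if the wider interval still contains it.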